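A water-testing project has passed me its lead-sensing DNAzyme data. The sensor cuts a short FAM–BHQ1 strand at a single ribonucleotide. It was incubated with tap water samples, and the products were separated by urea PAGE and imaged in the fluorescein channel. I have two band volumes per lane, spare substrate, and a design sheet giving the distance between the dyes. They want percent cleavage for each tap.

Can the dye spacing tell me how to weight the upper band? I don't think so, because a FRET calculation assumes the quencher still works. BHQ1 may lose most of its effect in a denaturing gel, and the uncut strand can then be more than half as bright, mole for mole, as its fragment. A large calculated weight would invent uncut substrate and make the sensor seem much less responsive than it is.

The suspected chemical change to BHQ1 is not established, and I cannot assume our strand behaves like other probes. I will therefore run equal amounts of untreated and fully cut substrate under the project's gel conditions, confirm complete cutting by mobility, and image without stain. The background-subtracted ratio of cut to untreated signal is my weight, f.

Percent cleavage for each tap is 100 × lower/(lower + f × upper). Even a modest f is worth applying, since leftover quenching inflates raw percentages. Finally, I will confirm that lower + f × upper is steady wherever loading was equal.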